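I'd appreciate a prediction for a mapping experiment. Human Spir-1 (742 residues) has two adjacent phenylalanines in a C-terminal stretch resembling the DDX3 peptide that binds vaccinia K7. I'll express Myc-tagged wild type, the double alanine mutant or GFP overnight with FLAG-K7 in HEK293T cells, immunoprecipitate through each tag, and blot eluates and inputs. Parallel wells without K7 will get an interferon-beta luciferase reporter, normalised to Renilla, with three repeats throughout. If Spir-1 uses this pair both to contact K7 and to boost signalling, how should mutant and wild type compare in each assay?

The mutant should bind K7 much more weakly than wild type and give less stimulation of the reporter. Anti-FLAG should recover wild-type Spir-1 with K7 but little or no mutant, and anti-Myc should capture both Spir-1 proteins similarly while bringing down much less K7 with the mutant. GFP should show only background association. In the reporter assay, with the pathway stimulated equally across wells, wild type should raise the firefly-to-Renilla ratio above the GFP control, whereas the mutant should fall towards that control, reaching it if the pair is essential for the boost.

The reason is that K7 holds the two phenylalanines of DDX3 in a hydrophobic pocket. If Spir-1 binds in the same way, alanines remove the main contacts. Because the reporter wells contain no K7, lost activity there would reflect the pair's role in Spir-1's own signalling function, presumably through a cellular partner.

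Losing two bulky residues could misfold a protein if they were buried in its core. However, a DDX3-like peptide motif has to be accessible to enter the K7 pocket, and such motifs usually sit in flexible segments with little fold to lose. Two substitutions there are unlikely to disturb the separately folded domains of a 742-residue protein, and your input blots will already reveal any marked instability. Expect similar amounts of full-length protein, with the mutant impaired in both binding and signalling.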